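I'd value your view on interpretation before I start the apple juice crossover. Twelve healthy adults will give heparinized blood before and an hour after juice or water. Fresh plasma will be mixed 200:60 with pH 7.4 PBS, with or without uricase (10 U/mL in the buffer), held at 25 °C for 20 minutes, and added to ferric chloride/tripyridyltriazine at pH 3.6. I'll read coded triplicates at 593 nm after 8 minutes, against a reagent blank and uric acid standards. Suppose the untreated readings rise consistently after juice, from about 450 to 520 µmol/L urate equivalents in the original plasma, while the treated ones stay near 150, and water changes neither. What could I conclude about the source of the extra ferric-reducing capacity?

Let's put the amounts on the board. We have about 300 µmol/L of uricase-sensitive signal before juice and 370 afterwards, which dilution brings to roughly 230 and 285 in the tube.

Could some urate survive? We have 2.3 U/mL of enzyme, nominally clearing 2,300 µmol/L per minute. Even at a tenth of that rate, we finish well within 20 minutes. Oxygen is tighter, since we need one molecule per urate and start with roughly 250 µmol/L, although air replenishes it in a small, mixed sample. But if either limited digestion, the extra urate would spill into the treated reading and raise it. That reading stays flat, so incomplete digestion cannot explain our pattern.

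Next, we make one hydrogen peroxide per urate, and we have added no catalase. Surviving peroxide could consume reductants or reoxidize ferrous iron, hiding a non-urate rise. Suppose each peroxide cancelled a full urate equivalent. Our extra 70 could then be 35 of urate and 35 of something else, but baseline urate would be only 150, which is low for healthy adults. Our 300 and 150 instead look like ordinary urate and non-urate values, and plasma's own catalase and thiols should remove much of the peroxide. If a fifth survived and acted fully, it would hide only about 12 of the 70.

What else could supply that much? Absorbed apple polyphenols reach roughly micromolar levels at most, and ascorbate should add little unless the juice is fortified. Fructose, however, consumes hepatic ATP and can raise urate by tens of µmol/L within an hour.

So we could conclude that the extra capacity is mostly, perhaps entirely, urate, plausibly generated from fructose, with no evidence of a polyphenol contribution. To exclude a small non-urate rise, we would add catalase with the uricase and measure urate directly.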